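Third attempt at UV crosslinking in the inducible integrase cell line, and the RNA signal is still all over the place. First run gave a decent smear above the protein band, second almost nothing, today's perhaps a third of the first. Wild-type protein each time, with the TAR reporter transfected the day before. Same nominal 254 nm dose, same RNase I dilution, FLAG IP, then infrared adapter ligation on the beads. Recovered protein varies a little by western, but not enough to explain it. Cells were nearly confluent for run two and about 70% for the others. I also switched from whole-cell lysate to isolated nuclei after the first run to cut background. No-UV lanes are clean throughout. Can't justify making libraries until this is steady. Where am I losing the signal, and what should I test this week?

My best bet is the nuclear isolation, since both weak runs followed that switch. Integrase crosslinked to RNA could be leaving with the cytoplasm, or the same RNase dose could be overdigesting a sample containing less RNA. Only a tiny fraction crosslinks, so the western could miss either. Next is confluence, which probably reduced reporter transfection in run two.

This week I'll transfect duplicate batches at 70% confluence, crosslink, and split each between whole-cell lysis and nuclear isolation, keeping the cytoplasm for IP too. I'll match lysate protein concentrations and try the usual RNase I and fivefold less. Signal in the cytoplasm means fractionation loss, while rescue by less RNase means overdigestion. If nuclear lysates are viscous, I'll sonicate briefly and treat with DNase to release trapped complexes.

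Reporter RT-qPCR on DNase-treated RNA, including one confluent dish, will test the density effect. I'll irradiate on ice with lids off and PBS drained, at a fixed distance.

If even whole-cell samples are weak, I'll test fresh ligase, ATP and adapter on a control RNA, then check the lamp output. Otherwise I'll return to whole-cell lysate, since its no-UV lane was clean. Frozen pellets from one good batch will provide a reference, and libraries can follow three consistent runs.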